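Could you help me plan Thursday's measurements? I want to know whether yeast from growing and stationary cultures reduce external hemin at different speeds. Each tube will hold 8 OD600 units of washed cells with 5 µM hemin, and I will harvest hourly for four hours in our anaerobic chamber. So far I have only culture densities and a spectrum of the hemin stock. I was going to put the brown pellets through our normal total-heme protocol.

Your absorbance at 557 nm will come from heme reduced during incubation plus any reduced during extraction. The customary 40% pyridine inflates that second contribution, probably by lysing cells, whereas 10–20% gives fairly stable signals even in alkali.

On Thursday, stay inside the chamber and omit ferricyanide. Give each pellet a 1–2 minute wash in 10% pyridine with 0.2 M NaOH, then centrifuge at once. Transfer the liquid, and only then bring it to 20% pyridine. Scan it sealed several times, because upward drift warns of leakage and has no established correction.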